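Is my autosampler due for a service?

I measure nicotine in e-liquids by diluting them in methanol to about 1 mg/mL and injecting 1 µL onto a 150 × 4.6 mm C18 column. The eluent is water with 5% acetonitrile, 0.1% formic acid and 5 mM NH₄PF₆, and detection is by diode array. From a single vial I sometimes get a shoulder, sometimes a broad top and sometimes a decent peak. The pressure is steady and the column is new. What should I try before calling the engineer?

Your nicotine is retained mainly because of the PF₆⁻ counterion, and when that ion is scarce, the peak becomes very sensitive to the sample solvent. A methanol plug below 0.1% of the void volume can be enough to produce a different shape each time, so ordinary injection volume rules mislead you. The plug may upset the local counterion equilibrium, although the mechanism is unsettled.

Hold off on the service call. Put 20 mM NH₄PF₆ in the aqueous component, and dilute your liquids and calibrants in mobile phase. Nicotine will elute later, which you can offset with more acetonitrile or a warmer oven. If your procedure locks in both the salt level and methanol, try 0.5 µL.

The minimum safe salt level isn't established, so verify the fix by overlaying about six injections at your top concentration. Look at the whole profile, because areas can agree while shapes differ. Should variation persist, inject equal masses in methanol and in eluent, then vary the volume with mass held constant, to separate solvent trouble from overload. Check the UV spectrum of any extra peak before blaming a flavouring, since nicotine itself can appear twice.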